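A signal that persists in detergent is easily dismissed as unrelated to membrane vesicles. Yet in assays counting vesicles that bear two surface proteins, Tween-20 can raise the count, probably by making fragments that each carry both. In general, a measurement can outlast its specimen when the detector needs only a small part.

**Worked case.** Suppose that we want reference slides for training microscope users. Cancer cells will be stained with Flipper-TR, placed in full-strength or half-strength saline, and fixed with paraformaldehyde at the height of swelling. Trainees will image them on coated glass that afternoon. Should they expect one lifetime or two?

Here too, processing destroys the whole without necessarily destroying what is detected. Fixative corresponds to detergent, and lipid packing to the paired proteins. Expecting identical lifetimes would mean discarding workable slides, although nothing in the analogy implies that fixation amplifies the signal.

Swollen cells can still show the longer Flipper-TR lifetime after fixation, so expect two values, with a gap that must be measured for each line. Stain alive at 1 µM for 40 minutes at 37 °C. Apply 4% paraformaldehyde for 15 minutes, keeping each saline's strength unchanged, and rinse twice. Prepare the slides fresh, since prolonged storage is unvalidated, and confirm that the pair separates before handing it over.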